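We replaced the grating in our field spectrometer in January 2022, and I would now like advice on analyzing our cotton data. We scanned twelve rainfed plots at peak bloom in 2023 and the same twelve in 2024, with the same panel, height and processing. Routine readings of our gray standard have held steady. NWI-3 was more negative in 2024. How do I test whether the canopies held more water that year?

Use an ordinary paired analysis. Had the grating been swapped between your two seasons, you would need simultaneous canopy readings from both configurations, since altered optics can displace NWI-3 despite white referencing. Your swap preceded both, and the instrument has been stable, so the years already share a scale.

Subtract each plot's 2023 value from its 2024 value. The 95% interval is the mean difference ± 2.20 × SD/√12, where SD is the standard deviation of those differences. An interval entirely below zero supports more canopy water at bloom in 2024.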